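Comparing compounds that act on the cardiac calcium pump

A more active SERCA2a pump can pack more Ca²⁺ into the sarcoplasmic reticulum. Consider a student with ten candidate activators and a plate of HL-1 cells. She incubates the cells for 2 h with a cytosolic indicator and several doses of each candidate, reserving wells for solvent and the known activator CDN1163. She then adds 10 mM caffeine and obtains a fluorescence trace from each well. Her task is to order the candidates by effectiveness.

Although CDN1163 seems the natural 100% standard, it has two effects. It heightens the peak and, as dose rises, can slow recovery more than tenfold, possibly through Na⁺/Ca²⁺ exchange. This may exaggerate its response beside activators that leave recovery alone. The student should therefore express each rise above baseline as a percentage of the plate's mean solvent rise. She should also measure how long every peak takes to fall halfway back, and rank only doses that recover about as fast as solvent. Evidence for the slowing is narrow, so she should check its size in her own CDN1163 wells.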